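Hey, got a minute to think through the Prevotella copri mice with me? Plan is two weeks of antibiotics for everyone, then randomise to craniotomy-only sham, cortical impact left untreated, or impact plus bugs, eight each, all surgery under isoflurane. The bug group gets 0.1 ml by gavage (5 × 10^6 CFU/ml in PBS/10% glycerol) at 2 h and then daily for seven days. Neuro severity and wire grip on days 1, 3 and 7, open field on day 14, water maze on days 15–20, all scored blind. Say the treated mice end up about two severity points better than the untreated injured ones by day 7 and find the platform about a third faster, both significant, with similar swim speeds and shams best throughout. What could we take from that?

Let's start with what separates our two injured groups: the bacteria, the carrier and a week of gavage. Could the last two produce this result? Each dose contains about 10 µl of glycerol, roughly 13 mg or 0.05 kcal, against a daily intake of around 10 kcal or more. Glycerol can reduce brain swelling osmotically, but roughly 0.5 g/kg orally once a day is a modest, quickly metabolised dose, and 0.1 ml is little fluid for a mouse drinking several millilitres. Gavage adds some stress and some habituation, but all our mice are handled for testing, and dosing ends a week before the maze. We'd need those small effects to deliver both two severity points and a lasting one-third cut in latency, which is unlikely.

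Then we should ask what this dosing method assumes. Gavage in ordinary buffer suits hardy, oxygen-tolerant probiotics such as lactobacilli, whereas P. copri is an oxygen-sensitive anaerobe. We're giving only 5 × 10^5 CFU per dose, and air exposure could lower the live count considerably, so we'd want reduced buffer and a count from the leftover suspension. Poor viability would mainly undermine a negative result, though. With a positive one, it only limits what we can say about live colonisation.

Could the maze result just be better movement, given the improved severity scores? A one-third shorter latency over the same route would take 50% faster swimming. Our speeds are similar, so the treated mice must be taking shorter routes.

We could reasonably conclude that the P. copri regimen partly improved neurological recovery and water maze learning in antibiotic-pretreated injured mice, with the bacterial preparation much the likeliest cause. A vehicle-gavage arm would make that attribution firmer, and we'd expect it to resemble the untreated group. We wouldn't yet have shown engraftment, a mechanism or an effect unique to this species.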